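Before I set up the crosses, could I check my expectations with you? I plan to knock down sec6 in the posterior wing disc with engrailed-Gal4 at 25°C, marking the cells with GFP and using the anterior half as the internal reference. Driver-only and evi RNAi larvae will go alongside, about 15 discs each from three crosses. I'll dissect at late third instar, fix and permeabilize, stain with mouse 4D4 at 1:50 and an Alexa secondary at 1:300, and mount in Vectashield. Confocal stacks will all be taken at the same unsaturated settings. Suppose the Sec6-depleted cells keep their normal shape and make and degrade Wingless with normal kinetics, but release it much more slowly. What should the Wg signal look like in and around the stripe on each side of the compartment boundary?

Since you're permeabilizing, you'll see total Wg, much of it intracellular. With synthesis unchanged and release slowed, producing cells will accumulate it, while their neighbours receive less. Could staining fake that difference? It would have to treat the two halves differently, but they share the same fixative and antibodies, cell shape is normal, and driver-only discs reveal any built-in asymmetry. So that doesn't worry me.

I'd expect a brighter stripe in the GFP-positive posterior, with Wg concentrated inside the producing cells and fewer, fainter puncta around them, resembling evi RNAi though perhaps milder. The anterior should keep its normal stripe and graded halo of puncta, with the change occurring at the compartment boundary.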